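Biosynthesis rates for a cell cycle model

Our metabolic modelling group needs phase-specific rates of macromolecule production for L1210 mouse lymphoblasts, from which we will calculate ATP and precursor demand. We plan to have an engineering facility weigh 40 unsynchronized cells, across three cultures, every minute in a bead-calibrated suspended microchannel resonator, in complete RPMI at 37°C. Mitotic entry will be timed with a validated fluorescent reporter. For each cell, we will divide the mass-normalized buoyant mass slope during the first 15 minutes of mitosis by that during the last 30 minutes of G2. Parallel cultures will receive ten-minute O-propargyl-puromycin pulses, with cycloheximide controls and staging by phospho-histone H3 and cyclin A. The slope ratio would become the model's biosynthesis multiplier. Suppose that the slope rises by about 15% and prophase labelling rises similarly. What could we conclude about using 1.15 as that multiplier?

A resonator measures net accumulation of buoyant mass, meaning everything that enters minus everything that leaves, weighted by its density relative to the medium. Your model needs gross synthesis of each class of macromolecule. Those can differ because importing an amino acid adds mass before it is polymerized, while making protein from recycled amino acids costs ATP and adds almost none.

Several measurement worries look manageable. Unsynchronized cells avoid arrest artifacts, and the reporter fixes the timing. Mitotic swelling is harder to set aside, because it begins in exactly your window. The water is nearly invisible to the resonator, but how much accompanying solute would it take to explain the result? A cell doubling in about ten hours gains under 2% of its mass in fifteen minutes, so a 15% rise in slope is only about 0.3% of cell mass. A cell expanding its volume by a tenth or more could plausibly gain that much without building anything.

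Brighter puromycin labelling would support faster translation, but would not show that translation supplied the extra mass. Both could simply rise at mitotic entry.

I would not adopt 1.15 on these data. Repeat the weighing with swelling suppressed by a sodium and proton exchange inhibitor such as EIPA, confirming that swelling is blocked and that labelling is unchanged. If the excess disappears, attribute it to swelling and model translation separately. If it persists, it becomes a more credible estimate of net synthesis, with turnover still to be added.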